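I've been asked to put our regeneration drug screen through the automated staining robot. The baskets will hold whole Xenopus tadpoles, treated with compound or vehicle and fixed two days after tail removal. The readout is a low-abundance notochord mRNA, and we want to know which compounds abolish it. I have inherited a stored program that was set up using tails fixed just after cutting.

That program was built for open notochords. Mine will be covered by wound epithelium, so even vehicle controls could come out empty, however uniformly the robot pipettes. I'll establish the settings on two-day vehicle animals first. I'll enter 15 minutes for proteinase K and 10 minutes per wash in PBS with 0.2% Tween, then allow roughly 24 hours in BM Purple plus levamisole. Support for those times is thin, so I'll check that blastemas survive and sense baskets stay pale. Any hit gets retested by probing sections.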